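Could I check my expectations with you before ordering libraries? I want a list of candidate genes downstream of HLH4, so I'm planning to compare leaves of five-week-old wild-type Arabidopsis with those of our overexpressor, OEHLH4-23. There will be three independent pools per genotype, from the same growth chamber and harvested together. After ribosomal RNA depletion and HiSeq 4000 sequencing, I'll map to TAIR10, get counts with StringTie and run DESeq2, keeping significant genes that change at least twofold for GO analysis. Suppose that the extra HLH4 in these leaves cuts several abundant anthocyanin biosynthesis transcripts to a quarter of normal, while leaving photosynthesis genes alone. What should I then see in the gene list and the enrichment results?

Let's start with what we divide by. If abundant transcripts fall, everything else takes a slightly larger share of the reads, so could photosynthesis genes appear to rise? For a twofold artefact, the lost transcripts would have to make up half the library, far beyond a few anthocyanin genes. DESeq2 also normalises by the median ratio across genes, which they will barely move. Length and mapping biases apply to the same gene in both genotypes, so they largely cancel.

What doesn't cancel is the insertion site, since all three overexpressor pools share it. That could add some line-specific genes, but it is unlikely to mimic coordinated repression of this pathway, and we are supposing that HLH4 causes the drop. For a candidate list, we can leave a second line to follow-up.

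So we should see those anthocyanin transcripts significantly down, with log2 fold changes near −2, comfortably past the cutoff of −1, and HLH4 itself up. Anthocyanin and flavonoid biosynthesis should be enriched among the downregulated genes, using expressed genes as background, because several hits count heavily in such small categories. Photosynthesis genes should sit near zero and show no enrichment. The list will include both direct and indirect targets, and we can order the libraries as planned.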